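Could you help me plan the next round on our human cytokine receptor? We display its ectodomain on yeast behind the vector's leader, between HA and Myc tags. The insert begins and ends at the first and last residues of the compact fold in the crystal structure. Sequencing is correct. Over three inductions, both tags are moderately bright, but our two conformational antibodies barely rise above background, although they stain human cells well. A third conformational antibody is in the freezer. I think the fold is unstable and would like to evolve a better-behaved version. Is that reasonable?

Yes, go ahead with mutagenesis. Weak conformational binding can be wrongly blamed on the fold when an insert retains its native signal peptide or a hydrophobic stretch next to the membrane. Such segments tend to pull down both tags as well, and they call for a comparison of trimmed constructs first. Your insert contains only the crystallographic fold, so there is nothing of that kind to remove, and cutting further would risk damaging the domain. Instability is a sensible working explanation.

1. Use the present insert as the template for error-prone PCR, aiming for about three nucleotide changes per gene. Sequence a few clones to check the rate.

2. Transform yeast and induce the library alongside the parent. Set cytometer voltages with a separate protein that displays well, and include uninduced cells to locate the background.

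3. Stain with one conformational antibody and the antibody against the C-terminal tag. Collect cells with high conformational binding relative to their display. This gate matters most, because tag brightness alone does not tell you whether the protein is folded.

4. Regrow and sort again until an improved population emerges. Alternating your two antibodies reduces the chance of selecting changes that merely favor one of them.

5. Sequence individual clones and compare them with the parent in three independent inductions. Divide each geometric mean fluorescence by the parent's value, and look for antibody binding that rises more than the tags do.

6. Test the hits with your third antibody, keeping it out of all sorting.

7. Heat displaying cells for ten minutes at temperatures from about 45 to 75 °C, cool them, and stain. Falling binding confirms that the antibodies report folding, and the midpoints let you compare variants.

8. Express the best variants in soluble form and run size-exclusion chromatography, since a good signal on yeast does not exclude aggregation in solution.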